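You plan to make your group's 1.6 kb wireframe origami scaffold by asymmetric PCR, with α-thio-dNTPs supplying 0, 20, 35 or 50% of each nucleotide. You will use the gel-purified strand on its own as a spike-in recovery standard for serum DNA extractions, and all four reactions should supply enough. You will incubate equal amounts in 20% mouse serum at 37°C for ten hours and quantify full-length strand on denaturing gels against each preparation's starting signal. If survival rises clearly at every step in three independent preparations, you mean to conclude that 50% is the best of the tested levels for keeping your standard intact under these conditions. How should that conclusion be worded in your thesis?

My claim would rest on a band surviving, so I need to know whether sulfur could improve that band without preserving the strand. Phosphorothioates might change how brightly the DNA stains, but I am dividing each preparation by its own starting signal, which cancels a constant difference. They also make DNA stickier toward serum proteins. Any complexes that survived denaturation would remove signal from the more substituted samples, working against the rise I am supposing. If protein binding instead shields the strand, that is still real protection in serum.

What else comes with the thio nucleotides? They can lower PCR yield, but all four reactions should supply enough, and I am incubating equal amounts. The polymerase may not incorporate them in proportion to their supply, so my percentages describe the reaction mixture, and I can simply name them that way. It also makes just one stereoisomer of the linkage, which some nucleases still cut. That limits the protection available without undermining protection I have measured.

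Gel purification could leave traces of salts or complementary strand, but I can't see those tracking the dose through three independent preparations. A gel might miss the loss of a few terminal bases from 1.6 kb, although full length at gel resolution is a sensible meaning of intact for this standard.

Then I wonder whether the most stable strand could be a worse choice overall. Heavy substitution can weaken base pairing, which would matter for folding origami, but I am using the strand alone. Whether it extracts exactly like native DNA is a separate question from the one my conclusion answers. I claim only a ranking among four levels under one set of conditions.

If survival rises as described, I can confidently write: "Of the α-thio-dNTP fractions tested (0, 20, 35 and 50% of each nucleotide supplied), 50% best preserved the full-length standard during ten hours in 20% mouse serum at 37°C, with survival increasing at every step in three independent preparations."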